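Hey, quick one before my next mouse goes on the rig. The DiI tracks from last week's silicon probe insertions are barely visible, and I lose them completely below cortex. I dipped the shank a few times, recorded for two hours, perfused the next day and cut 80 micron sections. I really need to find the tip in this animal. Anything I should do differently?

Most likely too little dye dried onto the shank, and it wiped off on the way in. Clean the probe, rinse it and let it dry, then use DiI at 1 to 2 mg/ml in isopropanol or ethanol. Dip about ten times, drying for 10 to 20 seconds between coats, or run a droplet along the shank from a pipette. Check under the scope for pink right down to the tip, and let it dry for a few minutes. Open the dura if it resists, and avoid lingering in saline or agar. Two hours of recording and next-day perfusion are normally fine.

The other main suspect is the histology. Ordinary DiI is lost with Triton, alcohol dehydration, xylene and most clearing methods, and can spread in glycerol mountants. Fix in 4% PFA overnight, cut on a vibratome if you can, and image in PBS that day. Your 80 microns is fine. If you need immunostaining or clearing, use fixable CM-DiI at about 1 mg/ml.

To tell these apart before the next mouse, image any spare, unprocessed sections from last week with a TRITC or Cy3 filter at 10x and a long exposure. A good track there implicates processing, while a faint one points to coating. Also look for isolated dots in neighbouring sections, since a track angled to the cutting plane can seem to stop below cortex. Cut parallel to the insertion this time and keep every section in order.

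Since this tip matters, record the angle and depth from the brain surface so you can extrapolate, allowing for shrinkage, and check against landmarks such as the quiet white matter band. For insurance, reinsert a freshly coated probe at the same coordinates and depth after recording, and leave it for five to ten minutes. A small electrolytic lesion is another fallback if the manufacturer supports it for your probe, but it isn't an option on Neuropixels.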